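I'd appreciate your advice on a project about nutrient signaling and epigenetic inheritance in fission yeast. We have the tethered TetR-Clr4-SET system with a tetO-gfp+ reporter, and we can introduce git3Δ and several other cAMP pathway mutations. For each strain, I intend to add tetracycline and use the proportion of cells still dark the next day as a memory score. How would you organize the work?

Make the first experiment one without tetracycline. Grow every mutant beside the wild-type reporter strain in normal glucose, collect GFP distributions under identical cytometer settings and size gating, and repeat with fresh cultures.

I put this first because git3Δ weakens silencing of this reporter while the initiator is still bound, despite lowering Epe1 and strengthening silencing just outside the mating-type boundary. Low glucose does the same. Cells that begin poorly silenced can finish bright even when inheritance works normally, so your score would blend two properties. Expressing it relative to the initial dark fraction would leave the difference in starting chromatin untouched. Whether your other cAMP mutants share the defect isn't established, which is why each needs its own comparison.

For any strain reproducibly shifted toward higher GFP, record an initial silencing defect and assign no memory score. Use wild type and epe1Δ in normal medium as your standard release pair. Take the git3Δ inheritance question to an ago1Δ background, where pericentric silencing depends on inheritance and git3Δ partially restores silencing of otr::ura4+.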